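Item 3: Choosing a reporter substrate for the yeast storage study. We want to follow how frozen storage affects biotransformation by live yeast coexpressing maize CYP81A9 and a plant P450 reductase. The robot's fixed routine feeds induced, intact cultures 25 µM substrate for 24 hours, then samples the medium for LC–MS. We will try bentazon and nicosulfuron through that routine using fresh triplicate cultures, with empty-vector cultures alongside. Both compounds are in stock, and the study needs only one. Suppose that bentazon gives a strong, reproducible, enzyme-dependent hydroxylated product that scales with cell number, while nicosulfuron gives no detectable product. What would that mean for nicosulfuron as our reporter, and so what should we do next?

An empty nicosulfuron trace could arise in several ways. CYP81A9 is associated with nicosulfuron detoxification in maize, so I would hesitate to read it as an inability to catalyze the reaction. In intact yeast, the compound might enter poorly or be pumped out, or its product might stay inside the cells, break down or ionize weakly. Sampling the medium at 24 hours cannot distinguish these explanations.

Do I need to distinguish them? The reporter has to work in live cultures, at 25 µM, on a routine I cannot change. Every one of those explanations leaves me without a signal under those conditions. Microsomes or cell extracts might reveal turnover, but the robot would still have nothing to measure. If fresh cultures give no detectable product, I have no baseline from which to follow a loss during storage.

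So I turn to whether the bentazon result could mislead me. Native yeast metabolism or spontaneous oxidation would also appear in the empty-vector cultures, and enzyme dependence rules those out as the source. The same result shows that the expressed P450 is active and receiving electrons. My main worry with a 24-hour endpoint would be a plateau from substrate exhaustion, which could hide a partial loss of activity. But the product scales with cell number, so the readout responds to the amount of working catalyst, and the triplicates agree. Freezing might alter survival, uptake or cofactor supply as well as the enzyme itself, yet all of those belong to the whole-cell biotransformation I want to follow.

On that result, I am confident that nicosulfuron is unsuitable as a reporter in this routine, although that does not show that CYP81A9 cannot metabolize it. I would drop it without further troubleshooting and start the storage study with bentazon.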